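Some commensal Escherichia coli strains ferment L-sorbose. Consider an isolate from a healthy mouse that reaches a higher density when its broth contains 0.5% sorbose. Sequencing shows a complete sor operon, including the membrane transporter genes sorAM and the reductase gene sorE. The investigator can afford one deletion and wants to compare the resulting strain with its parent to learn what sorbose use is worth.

Delete sorE in frame. Cells lacking sorAM can still grow on sorbose, probably by importing it through other phosphotransferase systems, which would conceal the pathway's value. Losing the reductase blocks the step after entry. Because the evidence is narrow, confirm that washed mutant cells fail to grow on sorbose alone over 72 hours while the parent grows.

Measure sensitivity separately by dividing the mutant's growth-curve area in sorbose broth by its area in plain broth. If this falls reliably below one, reduce the sorbose or report the parent's advantage as nutrition and sensitivity combined.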